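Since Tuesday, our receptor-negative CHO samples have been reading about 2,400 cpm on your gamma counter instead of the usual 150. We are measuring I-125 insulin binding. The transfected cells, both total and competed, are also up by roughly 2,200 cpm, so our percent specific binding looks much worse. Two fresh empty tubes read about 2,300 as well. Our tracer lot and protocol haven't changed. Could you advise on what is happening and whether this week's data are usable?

The likeliest cause is I-125 contamination of the counter well or a carrier. Empty tubes show the same extra 2,200 cpm, so your cells are not responsible.

Pause counting, tell the counter manager and radiation safety officer, and check in this order:

1. Count with no tube or carrier, then with an empty carrier. If only the carrier reads high, bag and replace it. If both read normally, test tubes from an unopened pack.
2. If the empty well reads high, have its liner replaced or cleaned according to the manual. Check each detector separately.
3. If that fails, move any nearby tracer stocks or waste and recount. Persistent counts call for checking the energy window (typically 15 to 75 keV), then service.

Your data are probably usable. A constant background cancels in total minus competed counts, but inflates the denominator of percent specific binding. Subtract the empty-tube reading from every sample and recalculate, provided blanks were steady across runs and detectors. Weak signals will be less reliable, since counting noise at 2,400 cpm is about 50 cpm in a one-minute count.

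If you kept the tubes, recounting on a clean counter is best, as I-125 loses only about 8% per week. Wipe test their outsides first, in case a leaking tube started this.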